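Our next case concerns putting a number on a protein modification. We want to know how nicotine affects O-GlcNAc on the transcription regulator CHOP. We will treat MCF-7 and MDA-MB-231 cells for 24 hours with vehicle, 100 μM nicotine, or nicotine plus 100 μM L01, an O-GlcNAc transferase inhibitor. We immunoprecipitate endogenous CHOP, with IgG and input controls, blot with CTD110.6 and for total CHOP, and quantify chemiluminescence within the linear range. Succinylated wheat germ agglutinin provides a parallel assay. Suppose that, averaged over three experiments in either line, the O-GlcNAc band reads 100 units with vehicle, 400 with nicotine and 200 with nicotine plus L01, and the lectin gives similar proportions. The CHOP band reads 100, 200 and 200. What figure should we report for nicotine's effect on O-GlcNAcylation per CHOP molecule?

The O-GlcNAc signal depends on both the amount of CHOP recovered and its modification, so it must be divided by the CHOP signal from the same precipitate. The ratios are 1 for vehicle, 2 for nicotine and 1 for nicotine plus L01.

The detection reagents could recognise something else. CTD110.6 can bind certain truncated N-linked glycans, and the lectin binds terminal GlcNAc on other structures. To overturn the result, such binding would have to supply much of the band, track similarly with both probes and fall with transferase inhibition. That is unlikely. CHOP is a nuclear and cytosolic protein that does not pass through the N-glycosylation machinery, and L01 halves the signal without changing the amount of CHOP, which nonspecific binding to the protein would not explain.

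The precipitating antibody also contributes a light chain near 25 kDa, close to CHOP. However, the IgG control would expose appreciable background there, and a constant antibody load would not respond to nicotine or L01. The signal remaining with L01 does not establish background either, since inhibition need not be complete.

The figure to report is a twofold increase in O-GlcNAcylation per CHOP molecule, calculated as (400/200)/(100/100). The fourfold raw increase combines twice as much CHOP with twice the average modification, and L01 returns the ratio to the vehicle level. This is a relative change and does not give the fraction of CHOP molecules modified.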